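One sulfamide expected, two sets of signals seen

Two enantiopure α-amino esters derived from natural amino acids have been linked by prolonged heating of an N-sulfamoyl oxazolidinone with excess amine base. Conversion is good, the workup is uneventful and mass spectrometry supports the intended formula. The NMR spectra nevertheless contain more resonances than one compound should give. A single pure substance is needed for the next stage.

Switch to a preparation that keeps base out of every heated step. The extra resonances may well belong to a diastereomer, probably formed by reversible loss of the α-protons, and it can rival the intended product in amount. Routine cleanup falls short because acid extraction leaves both isomers together and a silica plug seldom parts them.

1. Convert one amino ester hydrochloride to its sulfamoyl chloride using 3.3 equivalents of sulfuryl chloride and no base. Run this at about 2 M in acetonitrile for 24 hours, between 60 °C and reflux, with a trap for acidic gases. Test electron-rich aromatic or sulfur-containing substrates on a small scale, as they may be attacked.
2. Remove the volatiles and stir the remainder with ether for one hour. Filter, concentrate and carry on without further purification.
3. Prepare a roughly 0.14 M dichloromethane solution, add 1.1 equivalents of the other hydrochloride, and place it in ice.
4. Introduce triethylamine last, beginning with about 1.3 equivalents. The total acid requires about 2.1, so a stalled reaction should receive more while cold.
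5. After 30 minutes at room temperature, wash with 1 M hydrochloric acid and brine, then chromatograph.
6. Examine the old batch alongside the new crude and purified products. Diastereomers tend to double the α, β and carbonyl carbon signals, although some coincide. Quantify them by HPLC or from resolved methoxy or NH protons.
7. Validate that measurement by adding a reference built from the opposite enantiomer of one partner. Rule out symmetrical byproducts by LC-MS, and assess enantiomeric purity by chiral HPLC.

Do not skip the last two steps. The mechanism is unproven, the little evidence available concerns aspartate and glutamate derivatives, and the chloride route carries no guarantee. If the oxazolidinone is unavoidable, use the least base, heat and time that work, and track the ratio in aliquots.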